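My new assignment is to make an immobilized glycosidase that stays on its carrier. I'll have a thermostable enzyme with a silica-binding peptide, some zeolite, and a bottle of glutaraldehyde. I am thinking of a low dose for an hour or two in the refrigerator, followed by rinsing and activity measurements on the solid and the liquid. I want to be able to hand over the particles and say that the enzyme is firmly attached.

My instinct to be gentle works against me here. With a tagged thermostable β-glucosidase, a short, chilled 0.5% treatment leaves around half the enzyme free to come off in betaine. At 10%, none detectably does. Mine is the same sort of enzyme, so 10% is my starting dose.

Rinsing would also reassure me for the wrong reason. The peptide clings through ordinary phosphate washes whether or not I've crosslinked anything. I need betaine to undo that grip.

I'll put roughly 20 µg of protein on 5 mg of zeolite, rinse in 50 mM phosphate at pH 6, and take it up in 100 µL of 10% glutaraldehyde. After 90 minutes of rotation at 4 °C, it gets three rinses of 500 µL.

Then a sample and an uncrosslinked companion each get three five-minute extractions at room temperature, using 100 µL of 1 M betaine at pH 6. I'll measure solids and extracts. If only the companion sheds enzyme and my sample remains active, I'll hand the batch over. If both shed it, the crosslinking is incomplete and I'll hold the batch back.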